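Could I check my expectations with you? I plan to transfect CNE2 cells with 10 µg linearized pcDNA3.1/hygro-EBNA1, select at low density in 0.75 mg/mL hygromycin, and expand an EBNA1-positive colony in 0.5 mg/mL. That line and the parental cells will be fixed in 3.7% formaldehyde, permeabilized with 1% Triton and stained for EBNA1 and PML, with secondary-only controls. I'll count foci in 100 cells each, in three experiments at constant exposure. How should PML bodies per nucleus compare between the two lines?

Your count depends on how much PML the cells keep, how much assembles into bodies, and how much survives staining. EBNA1 acts on the first two. It engages USP7 and CK2, promoting PML phosphorylation, ubiquitination and degradation, so protein leaving the bodies is largely destroyed. CNE2 cells are EBV-negative, giving you a baseline without EBNA1, and the integrated construct needs no episome to maintain expression.

The main concern is that you are comparing one selected clone with a mixed parental population. Integration, hygromycin or an unusual founder could shift PML numbers, and repeating the staining would reproduce that shift. However, an insertion is unlikely to hit a PML regulator, and resistant cells inactivate hygromycin. Clonal differences in ploidy or cell cycle could move the count, perhaps by tens of percent as a rough estimate, but they have no consistent direction and would need to be unusually large to mimic or cancel a loss of half or more. Patchy silencing of EBNA1 would dilute the effect, but your co-stain will show that.

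PML could also be lost during processing or missed in imaging. Although 1% Triton is fairly strong, it follows crosslinking, and PML bodies resist detergent well, so selective extraction from one line is unlikely. At constant exposure, depleted bodies may fall below your threshold. That affects the exact ratio, but still reflects a real loss of PML from the foci.

You should see clearly fewer PML bodies per nucleus in the EBNA1 line. As a rough estimate, I would expect 10–20 in parental cells and half that or fewer with EBNA1, with some bodies remaining. Your design should show this well. To tie the difference firmly to EBNA1, knock it down in the clone and look for the count to recover.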